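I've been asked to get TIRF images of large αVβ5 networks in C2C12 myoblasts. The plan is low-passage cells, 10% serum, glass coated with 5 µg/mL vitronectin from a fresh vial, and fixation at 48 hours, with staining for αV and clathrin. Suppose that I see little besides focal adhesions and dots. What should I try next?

Degraded coating protein would be most people's first thought, but the vial is fresh.

What I notice is that we picked the surface for what the receptor binds, when we actually want something that the cell builds. Knowing a binding partner gives me no timetable for construction, and an early blank can simply mean that I looked too soon. On vitronectin, these cells have focal adhesions after a day, small reticular adhesions around day four, and large networks only around day ten. I could waste weeks troubleshooting a culture that is behaving normally.

So I'll try fibrillar collagen I, which gives networks in one to three days, for reasons nobody knows. I'll mix eight volumes of 3–4 mg/mL stock on ice with one each of 10× DMEM and 10× reconstitution buffer, check for pH 7.4, spread it very thinly, and polymerize for 30 minutes at 37 °C in 5% CO₂. The speed advantage rests on representative images, so I'll score both coatings at 24, 48 and 72 hours. I'll also add stonin1 and outline networks by its overlap with αV, measuring clathrin separately because most network area lacks it.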